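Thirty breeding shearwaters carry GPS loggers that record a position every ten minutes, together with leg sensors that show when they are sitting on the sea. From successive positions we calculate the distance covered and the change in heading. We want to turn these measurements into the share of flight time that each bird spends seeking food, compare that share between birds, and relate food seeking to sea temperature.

Begin with what generates a track. A bird over a prey school makes short steps in any direction. A bird scouting nearby makes medium, moderately aligned steps. A commuting bird makes long, straight ones. Let bird i spend fractions fᵢ, bᵢ and tᵢ of its flight in these ways. Its total search is Sᵢ = fᵢ + bᵢ.

A pooled two-state hidden Markov model has no category for scouting, so it assigns some fraction qᵢ of it to transit. If the extremes are classified correctly, then

estimated search = Sᵢ − qᵢbᵢ.

Two birds with equal Sᵢ therefore get different budgets whenever their qᵢbᵢ differs. No common multiplier removes an error that varies by bird, and individual fits still offer one search scale. Scouting needs its own state, defined identically for all birds. The procedure follows from this.

1. Sitting and unreliable positions arise from other processes, so fix them as separate known states.
2. Since bᵢ might be zero, fit pooled models with both two and three movement states. Use gamma distributions for the positive step lengths and zero-mean wrapped Cauchy distributions for the angles. About 25 plausible random starts guard against local optima.
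3. Order the three states by step length and persistence to identify focused search, broad search and transit.
4. If qᵢbᵢ is substantial, the two-state fit should show overlapping step distributions and winding transit. Map both fits, and keep the third state only if it coherently removes that winding. BIC is insufficient because it tends to favour added states.
5. If scouting surrounds patches, direct switches between transit and focused search should be rare. Verify this in the transition matrix.
6. Report fᵢ, bᵢ and Sᵢ, and check which differences between birds appear under both models.
7. Focused search is a subset of search, so P(focused) = P(search) × P(focused | search). Estimate each factor against temperature using a logistic mixed model with bird random intercepts.

The derivation assumes that intermediate movement is searching. It could include slow commuting or lie on a continuum, so foraging remains putative until cameras or accelerometers confirm it.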